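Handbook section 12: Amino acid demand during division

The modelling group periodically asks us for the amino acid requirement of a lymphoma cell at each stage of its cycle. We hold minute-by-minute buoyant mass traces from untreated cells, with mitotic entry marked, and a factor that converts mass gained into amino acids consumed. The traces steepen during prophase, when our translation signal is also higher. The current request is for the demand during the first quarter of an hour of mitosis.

Base the mitotic demand on cells weighed with swelling inhibited, after confirming that their translation is unaffected. Solutes entering a swelling cell can count as mass, and your factor would convert them into amino acids never consumed. A higher translation signal does not exclude this.

1. Add vehicle or 10 µM EIPA, a sodium–proton exchange inhibitor, one to four hours before mitosis and maintain it. Verify suppressed swelling by volume, preserved G2 growth and swelling-independent entry timing, so that the arms are comparable.
2. Compare ten-minute O-propargyl-puromycin pulses in both arms, normalising prophase to G2 within each sample. If EIPA lowers translation, the contributions cannot be separated, so flag the demand as unresolved.
3. Fit the last 30 minutes of G2 and first 15 of mitosis, stopping before the slowdown towards metaphase. Divide slopes by mean window mass to remove size effects.
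4. Multiply G2 demand per unit mass by the mean inhibited mitotic-to-G2 ratio, the better proxy for net biosynthesis. Secretion remains uncounted.
5. Repeat for each stock, because the evidence is thin and no fixed discount applies.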